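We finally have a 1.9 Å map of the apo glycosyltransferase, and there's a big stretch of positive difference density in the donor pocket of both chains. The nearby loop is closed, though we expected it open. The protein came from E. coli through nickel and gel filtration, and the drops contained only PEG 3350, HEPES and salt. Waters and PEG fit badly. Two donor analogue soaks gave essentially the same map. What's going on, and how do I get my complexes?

Most likely your enzyme carried a nucleotide or nucleotide sugar through from E. coli. That would explain the closed loop and the failed soaks, since the pocket is already occupied.

1. Identify the ligand. Try fitting the donor's nucleotide, looking for strong phosphate peaks and a metal beside any DXD motif, then add the sugar if density supports it. Heat-denature some protein, spin, and check the supernatant for absorbance near 260 nm and by LC-MS. If that is negative, try fitting HEPES, whose sulfonate can occupy phosphate sites.
2. Strip it out. Wash the protein slowly on the nickel column with 1 M NaCl, then dialyse the eluate for a day or two, with 5 mM EDTA if the enzyme is metal dependent. Adding acceptor and metal beforehand can consume intact donor, and alkaline phosphatase degrades released nucleotide. Repeat gel filtration and confirm that A260/A280 has fallen towards 0.6. A tightly bound nucleotide sugar can survive salt and dialysis, so repeat the supernatant check too. If it persists, try a column wash of 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, which complexes borate. This strips human UDP-glucose dehydrogenase but may not work for your enzyme, so check ligand removal, recovery and activity on a small batch.
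3. Cocrystallize with 2 to 5 mM analogue and any required metal, since the lattice may hold the loop shut. Microseed from your existing crystals, and rescreen if necessary.

If the empty protein is unstable, exchange the ligand in solution by repeated dilution and concentration with excess analogue. Keep your current dataset, which is probably already a donor or product complex, and try soaking acceptor into those crystals.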